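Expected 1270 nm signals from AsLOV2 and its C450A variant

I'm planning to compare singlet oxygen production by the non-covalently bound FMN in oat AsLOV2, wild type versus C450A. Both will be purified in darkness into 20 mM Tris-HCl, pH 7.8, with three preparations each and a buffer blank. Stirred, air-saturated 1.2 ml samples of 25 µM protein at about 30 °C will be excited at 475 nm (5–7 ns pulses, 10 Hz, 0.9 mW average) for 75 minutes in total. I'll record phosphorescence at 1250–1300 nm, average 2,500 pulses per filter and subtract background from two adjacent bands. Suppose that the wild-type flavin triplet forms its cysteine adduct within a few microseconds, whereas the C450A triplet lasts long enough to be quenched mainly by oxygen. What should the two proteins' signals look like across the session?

The initial contrast follows from competing rates. Adduct formation removes the wild-type triplet at a few hundred thousand per second, whereas oxygen, at about 0.23 mM, quenches a buried flavin at perhaps ten thousand per second. Only a few percent of wild-type triplets should make singlet oxygen, compared with most C450A triplets.

Whether this lasts depends on dose. Over 75 minutes, 0.9 mW delivers about 4 J, or 16 µmol of photons, to 30 nmol of protein. With an absorbance near 0.25 over 1 cm, each flavin is excited roughly 200 times. One excitation every 20 seconds also competes with adduct recovery over tens of seconds, so a substantial fraction of wild type will sit in the non-absorbing adduct state, further lowering its early signal.

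The larger risk is self-oxidation. At a rough yield of 0.2, C450A generates about 50 singlet oxygen molecules per protein, each born inside it. If just 1–2% cause damage that loosens the non-covalent FMN, much of the cofactor escapes. Wild type generates perhaps a few per protein, but has an oxidisable cysteine beside the flavin, and losing that disables its protective adduct formation. Free FMN has a yield of roughly 0.5–0.6, so even 5% release could rival or exceed the intact wild-type signal. The buffer blank and adjacent bands cannot remove this genuine phosphorescence.

The signals are therefore unlikely to stay constant. Wild type should start very weak and C450A stronger, with a slow tail reflecting its long-lived triplet. Both will probably grow and acquire the few-microsecond kinetics of free FMN, narrowing the contrast, although bleaching may eventually limit the rise. Each three-filter cycle takes 12.5 minutes, so even the first may include damage. The bound cofactors should be compared using short exposures of fresh aliquots, extrapolated to zero dose, with release checked by flavin fluorescence in ultrafiltrates of irradiated and dark samples.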